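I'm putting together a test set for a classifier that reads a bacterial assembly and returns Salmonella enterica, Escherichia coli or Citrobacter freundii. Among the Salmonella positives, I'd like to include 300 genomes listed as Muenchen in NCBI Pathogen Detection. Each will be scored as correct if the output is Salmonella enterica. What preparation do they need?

Those serovar names arise when NCBI runs SeqSero2 to predict antigens from sequence data. Repeating the prediction locally on assemblies changes roughly one Muenchen call in twenty, generally to Valdosta, which matters when you need a single serovar or are grading a serotyper. Your classifier reports only species, however, and Valdosta is also Salmonella enterica, so the expected answer stays the same. You have no need to retype anything. Apply your normal assembly quality checks, remove any overlap with the training data, and use the genomes as positives.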